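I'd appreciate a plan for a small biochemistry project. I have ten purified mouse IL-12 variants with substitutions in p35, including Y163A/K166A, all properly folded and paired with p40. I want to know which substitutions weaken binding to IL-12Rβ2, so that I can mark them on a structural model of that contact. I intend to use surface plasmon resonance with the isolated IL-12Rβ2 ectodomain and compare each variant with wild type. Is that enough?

Yes, that assay fits your question.

Single-chain measurements mislead when they are used to pick a mutant whose activity a targeting antibody should restore. Your Y163A/K166A variant illustrates this. It binds isolated IL-12Rβ2 poorly but still binds intact cells, and anti-PD-1 does almost nothing for it on PD-1-positive reporters. A p40 mutant with poor cell binding gains a great deal there. Someone with that aim would need binding data from whole cells and paired targeted and untargeted titrations. You are mapping the interaction with IL-12Rβ2 itself, so the isolated chain is the right partner.

1. Capture the ectodomain at a modest density, and prepare a reference surface without it so that you can subtract bulk and nonspecific signals.

2. Put wild type and all ten variants into the running buffer and measure their concentrations, since concentration errors carry straight into the affinities.

3. Run a wild-type dilution series first, with buffer blanks, to confirm that the surface is active and find a useful range.

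4. Run each variant under the same conditions, extending the range upward for weak binders. Repeat wild type at intervals, so that a deteriorating surface isn't mistaken for a mutation's effect.

5. Subtract the reference and blank traces. Fit kinetics where the rates are resolved, or use equilibrium responses where the injections reach a plateau.

6. Divide each variant's dissociation constant by that of wild type. A ratio reproducibly above one means weaker binding. Where binding is too faint to fit, give a lower bound on the constant.

7. Repeat the series independently, using Y163A/K166A as your known weak binder. Assign its effect to the pair of substitutions, since a double mutant doesn't separate their contributions.

Book the instrument as you intended, and color the model by loss of affinity for IL-12Rβ2.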